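A strict rule written for ordinary examples throws out the unusual ones, and the survivors then seem to vindicate it. Take software that finds deletions in genomes. It may accept a large deletion only if read depth falls far enough. A real deletion can fail that test, possibly through uneven coverage, and an affected patient is reported as a carrier. Every large deletion that does get reported shows a convincing dip, naturally.

Keep that in mind for this problem.

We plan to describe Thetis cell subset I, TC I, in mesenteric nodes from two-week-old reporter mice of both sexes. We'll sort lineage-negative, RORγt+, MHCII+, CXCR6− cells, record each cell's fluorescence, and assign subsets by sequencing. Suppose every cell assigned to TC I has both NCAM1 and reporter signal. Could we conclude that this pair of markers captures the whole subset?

Notice that the property we'd be confirming was also the condition of admission, so exceptions could never appear. Our sort gate acts as the depth filter, and dim cells as the rejected deletions. Sequencing can authenticate what we kept, but we would be mistaking a pure sample for a complete one.

And it is incomplete. TC I express so little RORγt that 40–50% of them in these nodes lack reporter signal. Most of those aren't labelled by RORγt fate mapping either. To capture the subset, sort live CD45+, lineage-negative, CXCR6−, MHCII-high, NCAM1+ cells, and only afterwards display the reporter. Expect 50–60% positivity. If you see nearly 100%, look for a leftover RORγt gate upstream and remove it.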